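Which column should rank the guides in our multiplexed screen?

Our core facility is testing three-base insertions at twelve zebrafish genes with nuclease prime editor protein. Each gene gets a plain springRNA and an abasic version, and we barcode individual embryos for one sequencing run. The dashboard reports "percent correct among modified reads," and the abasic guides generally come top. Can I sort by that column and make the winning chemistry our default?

Export the raw counts first. That column is precision, and it can climb while the number of useful alleles stays flat. An abasic spacer keeps reverse transcriptase out of the scaffold, so fewer faulty insertions enter the denominator. In human cells the spacer also boosts exact insertion, but that gain hasn't been detectable in zebrafish embryos.

For each barcode, tally exact, imprecise-insertion, indel-only and unedited reads. Rank on yield, which is the exact count over the sum of all four.

Your screen also omits the design most likely to win. A springRNA depends on end joining to close the far side of the insert, and that often goes wrong. A pegRNA with a homology arm can anneal there and typically yields several times more. Build its extension as about 13 nt complementary to the PAM strand just downstream of the cut, then the reverse-complemented insert, then a 10–13 nt primer-binding site.

Try about ten embryos per design before setting a default. The evidence spans few loci, and your panel might reveal a modest spacer benefit.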